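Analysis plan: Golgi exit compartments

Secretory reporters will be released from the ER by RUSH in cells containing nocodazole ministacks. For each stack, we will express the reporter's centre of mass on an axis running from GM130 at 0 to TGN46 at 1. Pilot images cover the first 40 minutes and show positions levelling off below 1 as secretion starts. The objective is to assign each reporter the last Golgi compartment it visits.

A centre of mass is a weighted mean, Σfᵢxᵢ, where fᵢ is the share of reporter at position xᵢ. One quarter at the cis face and three quarters in the TGN gives 0.75 with nothing in between. Continued ER export makes such mixtures likely, and imaging more stacks will not correct them.

The primary endpoint will therefore move to 60 minutes or later, when the ER has cleared but Golgi fluorescence persists. We will test whether each reporter first matches galactosyltransferase and then overtakes it.

Plateau samples will undergo immunogold electron microscopy. For over 15 stacks oriented by GM130, we will tabulate percentage gold in every cisterna and in the tubulovesicular TGN.

Soluble reporters carrying a furin site will be immunoblotted over time. Exclusively cleaved protein in medium, with largely uncleaved protein in lysate, will count as supporting evidence only, because furin is also found after the Golgi.

Assigning TGN passage requires agreement across these measurements. Published experience is mixed, so the analyst must confirm the explanation for each reporter.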